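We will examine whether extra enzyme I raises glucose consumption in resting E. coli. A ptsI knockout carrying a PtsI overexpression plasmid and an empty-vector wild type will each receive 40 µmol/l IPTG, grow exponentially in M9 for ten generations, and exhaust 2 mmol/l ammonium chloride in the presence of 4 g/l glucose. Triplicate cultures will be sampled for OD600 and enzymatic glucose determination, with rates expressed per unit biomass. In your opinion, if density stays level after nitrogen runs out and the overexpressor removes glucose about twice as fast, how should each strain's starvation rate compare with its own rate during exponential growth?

Let's start with what we measure: glucose disappearing from the medium, divided by turbidity as a stand-in for biomass. Our 2 mmol/l ammonium supplies 28 mg/l nitrogen, enough for roughly 0.2 g/l dry cells. Making them takes about 0.5 g/l glucose, so plenty remains when nitrogen runs out.

While growing, the cells should consume roughly 8–10 mmol glucose per gram per hour. Without nitrogen, biosynthetic demand collapses and 2-oxoglutarate accumulates and inhibits enzyme I. Once the initial glycogen storage subsides, we expect the wild type to use roughly 0.5–1 in the same units. Doubling that gives only 1–2.

Could we see that doubling if extra enzyme I did nothing for resting cells? Suppose overexpressors lysed and survivors grew on the released nitrogen, keeping OD level. At roughly 0.08 g biomass per mmol glucose, the extra consumption would require hidden growth of 0.04–0.08 per hour. We would have to replace the whole population's worth of biomass every 12–25 hours, with nearly perfect nitrogen recovery. But lysis releases mostly proteins and nucleic acids, which E. coli scavenges poorly, so that much death should pull OD down. With moderate induction, ten generations of growth and a level density, this is an unlikely explanation.

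We might also worry that glycogen or cell size changes the biomass per OD unit. That could plausibly shift our rates by tens of percent, whereas erasing the gap between starvation and growth would take a severalfold error.

So we expect both strains to consume glucose much more slowly during starvation than during their own exponential growth: roughly 5–10% of that rate for the wild type and 10–25% for the overexpressor, assuming similar uptake during growth. The twofold difference is best read as a real increase in resting consumption that recovers only a small part of the growing rate.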